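Functions that share a piece of protein tend to be lost together. That is the thread in today's reading.

Stripping the aromatic residues from TDP43's disordered segments stops droplet formation and harms RNA splicing, so droplets look necessary. But two tryptophans help splicing independently. Replacing just the phenylalanines stops the droplets and leaves splicing nearly intact.

In a bacterial kinase that controls polysaccharide output, changing tail tyrosines to phenylalanine ought to imitate the unphosphorylated state. It can imitate the phosphorylated one instead, probably because the discarded hydroxyl also holds neighbouring subunits together. Both designs remove more than their makers intend.

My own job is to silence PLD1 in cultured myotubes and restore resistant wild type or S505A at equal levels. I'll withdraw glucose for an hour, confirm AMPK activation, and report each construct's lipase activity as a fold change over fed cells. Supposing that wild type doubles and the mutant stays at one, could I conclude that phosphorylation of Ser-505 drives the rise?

I would be resting everything on one variant whose remaining abilities I hadn't examined, so any collateral loss would count toward my hypothesis. Phosphorylation is my equivalent of the droplets, and catalysis could go the way of the tryptophans' contribution or the subunit contact. A dead lipase would give background divided by background, which is also one. I couldn't draw the conclusion.

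In fact, alanine at Ser-505 reportedly eliminates basal activity, while glutamine keeps it and still prevents phosphorylation. The evidence is slender, and the reason is unknown. I'll make S505Q, verify that its fed activity above empty vector matches wild type, and report absolute activities beside the ratios. At any new site, I'll build both substitutions and pick by fed activity before starving anything.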